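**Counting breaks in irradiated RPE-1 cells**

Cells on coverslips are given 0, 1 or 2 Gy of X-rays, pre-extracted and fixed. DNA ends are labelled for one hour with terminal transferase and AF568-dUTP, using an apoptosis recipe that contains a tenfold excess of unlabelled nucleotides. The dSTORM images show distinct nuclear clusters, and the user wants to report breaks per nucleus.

These counts are probably too low. The enzyme appears to add natural dNTPs much faster than bulky dye-dUTP, leaving some breaks with completely dark tails. Apoptotic nuclei have ends to spare, but here each dark end is lost from the count.

Label fresh coverslips with **50 µM AF568-dUTP and 10 µM total dNTPs for 12 hours at 37 °C**, in a dark, humid chamber. The evidence is qualitative and the loss unquantified, so vary time and dNTP concentration at one radiation dose. Accept conditions where background-subtracted counts plateau and a no-enzyme control stays low.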